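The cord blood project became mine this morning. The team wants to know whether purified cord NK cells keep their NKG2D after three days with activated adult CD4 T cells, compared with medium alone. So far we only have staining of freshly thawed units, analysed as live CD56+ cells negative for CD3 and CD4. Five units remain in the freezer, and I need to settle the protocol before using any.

Will these cells still fit that definition on day three? NK cells can collect CD3 during brief encounters with activated T cells, and they can become CD4-dim too. CD3 alone might cost me anything from a twentieth to over a third. I'd be comparing all the control NK cells with a subset from mixed wells, probably the subset least touched by T cells. Relying on CD56 would let some T cells in.

So I must tag them while they're still separate. Once purity looks good, I'll use 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and divide them between conditions. FITC stays free. After an EDTA harvest with pipetting, I'll measure NKG2D on live dye-positive singlets, verifying CD56 and accepting CD3-positive or CD4-dim cells. Unlabelled T cells should miss this gate, and undyed NK cells will show whether CFSE alters NKG2D.

I don't know that cord cells behave the same way, so I'll run both gates on each unit and record the loss.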